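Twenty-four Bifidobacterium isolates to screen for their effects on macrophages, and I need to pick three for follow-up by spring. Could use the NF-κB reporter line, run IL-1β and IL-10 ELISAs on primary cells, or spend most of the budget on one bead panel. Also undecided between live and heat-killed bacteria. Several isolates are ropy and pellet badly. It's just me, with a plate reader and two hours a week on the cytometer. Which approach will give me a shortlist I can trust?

I'd run IL-1β and IL-10 ELISAs on primary macrophages. An NF-κB reporter will largely reflect TLR2 stimulation and can miss the differences you care about, while one bead panel leaves little money for replication. Add TNF if you can, since IL-1β may be low without priming.

Screen heat-killed bacteria, because matching 24 live anaerobic cultures alone is difficult. Grow them to early stationary phase, wash, heat at 70°C for 30 minutes, confirm killing by plating, and freeze aliquots. Dilute ropy cultures in PBS and spin at 10,000 g for 20 minutes. Keep washing identical across isolates, since the exopolysaccharide may drive the phenotype. It also distorts OD, so spend your cytometer time counting bacteria with a DNA stain and counting beads.

Use 50,000 macrophages per well, at 1 and 10 bacteria per cell, in duplicate with at least three donors. Include medium, LPS and one reference strain on each plate, collect at 24 hours, and freeze spare supernatant. If you want anti-inflammatory strains, add an arm with LPS challenge.

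Rank within each donor, then retest the best six from fresh cultures, both live and killed, checking macrophage viability. Choose the three that hold up, and use any remaining money for a small bead panel on those.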